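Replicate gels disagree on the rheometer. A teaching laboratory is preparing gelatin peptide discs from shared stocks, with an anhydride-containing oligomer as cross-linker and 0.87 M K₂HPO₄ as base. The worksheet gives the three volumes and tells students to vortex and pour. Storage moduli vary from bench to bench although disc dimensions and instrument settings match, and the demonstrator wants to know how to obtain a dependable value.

Such scatter can arise when gels begin setting at different stages of mixing. Concentrated phosphate turns the peptide solution cloudy with precipitate, and oligomer reacting at that stage builds a weak, patchy disc. Specifying volumes alone leaves this to chance, while specifying phosphate last makes dissolution compete with cross-linking. Rewrite the worksheet so that students mix phosphate into peptide thoroughly for at least 30 s and show a completely clear tube before receiving oligomer. They should then vortex for 5 s and pour promptly. Repeat the measurements to confirm the diagnosis.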